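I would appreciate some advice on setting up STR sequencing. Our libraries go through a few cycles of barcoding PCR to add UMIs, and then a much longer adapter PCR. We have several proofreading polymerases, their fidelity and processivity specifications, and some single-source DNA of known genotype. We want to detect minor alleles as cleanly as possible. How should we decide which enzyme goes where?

First test your candidates in the barcoding reaction, using identical known DNA and one adapter enzyme. Score stutter per locus as n−1 reads over all assigned reads, both raw and after consensus. Specifications cannot replace this measurement, because SuperFi II can stutter about twice as much as Phusion Hot Start II although both proofread and have DNA-binding domains. The barcoding choice can outweigh the adapter choice even in raw data, and consensus shrinks both rates without closing their ratio. Evidence across panels is thin, so follow your own ranking, then tune the adapter enzyme.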